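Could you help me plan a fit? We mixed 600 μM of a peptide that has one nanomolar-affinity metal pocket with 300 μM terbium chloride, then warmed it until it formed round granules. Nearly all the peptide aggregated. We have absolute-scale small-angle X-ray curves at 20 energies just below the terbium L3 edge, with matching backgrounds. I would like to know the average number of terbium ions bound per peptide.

A homogeneous peptide–metal sphere will serve you well. That model overcounts when aggregates form in excess lanthanide salt, because salt collected inside them survives background subtraction and gets credited to the peptide. Such samples need a separate salt phase. You added only one terbium for every two tight pockets, so essentially all of it is bound and there is no surplus to collect.

First, solve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R at each q, using terbium's anomalous corrections f′ and f″. Confirm that I_R ≥ I_C²/I_S.

Next, describe lognormally distributed spheres of hydrated peptide·Tbₓ. If the complex has number density n, volume fraction φ and Z electrons, the contrast is Δρ = nZ − φ(0.334 e/Å³), and the metal density is xn. Fit I_S = Δρ²P, I_C = Δρ·xn·P and I_R = (xn)²P together, where P is the absolute-scale, size-averaged sphere scattering factor.

Keep the complex's mass density plausible and report x. Your recipe caps it at about 0.5, so a much larger answer should send you back to the calibration and concentrations.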